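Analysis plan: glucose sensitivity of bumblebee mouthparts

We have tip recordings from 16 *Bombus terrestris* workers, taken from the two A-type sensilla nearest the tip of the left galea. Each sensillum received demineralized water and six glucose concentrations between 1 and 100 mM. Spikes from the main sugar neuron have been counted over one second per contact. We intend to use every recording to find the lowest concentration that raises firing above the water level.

Water is a misleading baseline when recordings include sensilla 4–6, counted from the tip. Their stronger water firing cannot be sorted from sugar spikes and is suppressed by solutes, so subtracting it removes too much. Our recordings all come from positions 1 and 2, which fire little to water, so the ordinary comparison is appropriate.

We will keep every recording and fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration as a factor. We will report the lowest concentration significantly above water after Holm correction, alongside the step below it.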